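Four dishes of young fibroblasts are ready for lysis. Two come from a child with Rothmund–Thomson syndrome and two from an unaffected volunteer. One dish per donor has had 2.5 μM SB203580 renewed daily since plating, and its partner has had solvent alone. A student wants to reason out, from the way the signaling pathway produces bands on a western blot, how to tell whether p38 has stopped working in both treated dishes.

The Rothmund–Thomson diagnosis matters, because such cells can maintain phospho-HSP27 under SB203580 while normal cells lose signal. That band sums phosphorylation by p38-driven MK2 and by other kinases, so blocking p38 need not shrink it. MK2 itself is phosphorylated directly by p38, which slows its migration. An antibody against total MK2 therefore reveals an activated band above an inactive one, near 45–50 kDa. It follows that the student should resolve this doublet in each solvent sample, then confirm inhibition by finding only the lower band in its treated partner.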